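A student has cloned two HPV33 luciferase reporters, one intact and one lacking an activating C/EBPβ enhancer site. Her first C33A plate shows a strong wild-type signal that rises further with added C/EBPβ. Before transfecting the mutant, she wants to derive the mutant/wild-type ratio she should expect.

Guessing 0.5 probably overstates the loss. Model mutant output as B and wild type as B(1 + ah), where a is site strength and h is host support. The ratio is 1/(1 + ah). Responsive cells such as HeLa can approach one quarter. As h vanishes, the ratio approaches 1, as expected in C33A, possibly through BRM/BRG1 deficiency. Overexpression may simply raise B, proving nothing about h. Evidence is limited and varies between labs, so test both constructs in both lines, with a known activating-site mutant, before predicting anything.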